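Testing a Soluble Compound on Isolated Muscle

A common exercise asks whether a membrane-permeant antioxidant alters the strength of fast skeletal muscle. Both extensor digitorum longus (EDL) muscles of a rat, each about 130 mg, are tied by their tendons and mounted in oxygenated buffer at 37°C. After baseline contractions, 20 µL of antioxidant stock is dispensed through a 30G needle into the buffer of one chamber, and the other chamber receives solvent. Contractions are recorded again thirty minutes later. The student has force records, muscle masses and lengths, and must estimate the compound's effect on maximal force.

Begin by asking whether delivery could itself change force. It does when a needle is run through a small isolated muscle shortly before testing. Two lengthwise 30G passes can cost a rat EDL roughly 30% of its maximal force, even without fluid. That estimate rests on limited evidence, so such experiments need a needle-only group to measure the loss.

Here the dose goes into the buffer, and the needle never enters tissue. There is no puncture loss to allow for, and the ordinary solvent-controlled comparison is correct.

1. Confirm that each muscle was set to optimal length and stimulated supramaximally, with the same timing in both chambers.

2. Take maximal force from the plateau of the force-frequency curve, subtracting resting tension.

3. Calculate cross-sectional area in cm² as mass in grams divided by the product of fiber length in centimeters and density, 1.06 g/cm³. Obtain fiber length from muscle length using the established ratio for your preparation. Divide force by area to get specific force.

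4. Compare baseline specific force with the laboratory's usual range for intact EDL, and apply the normal acceptance criteria.

5. For each muscle, divide force at thirty minutes by its baseline force.

6. Within each rat, subtract the solvent muscle's ratio from the antioxidant muscle's ratio. This accounts for the solvent and for the decline that occurs with time in a warm bath.

7. Report the mean paired difference with its confidence interval, together with the absolute specific forces.

Solvent controls should behave like other intact muscles held for the same time. If they are unexpectedly weak, examine the dissection, oxygenation and solvent concentration. If they behave normally, a consistent difference between partners can be attributed to the antioxidant.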